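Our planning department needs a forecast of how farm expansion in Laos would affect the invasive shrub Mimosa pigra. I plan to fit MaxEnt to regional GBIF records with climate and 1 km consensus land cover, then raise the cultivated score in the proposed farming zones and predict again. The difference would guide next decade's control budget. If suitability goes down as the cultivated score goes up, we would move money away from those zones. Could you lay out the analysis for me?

Your forecast depends on reading the cultivated curve as a response to farmland, so examine that before running the scenario. A consensus score reflects agreement among source maps as well as cover. Raising it tells the model both that there is more farmland and that the maps agree more.

For invasive shrubs and herbs in Southeast Asia, predicted suitability mostly falls as influential scores rise, for forest, herbaceous and cultivated classes alike. The support is visual inspection of curves and maps, with no significance test. Even so, a predicted benefit from farm expansion is unsafe to budget on.

First, inspect the marginal curves, beginning with classes above 5% permutation importance, and see whether contrasting classes decline along with cultivation. Do not expect the pattern in the shrub's response to mixed forest.

Second, exclude open water and map the largest class score in every pixel, using the unaltered layers.

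Third, and most important, compare that map with present-day suitability. Look by eye for suitable sites where the largest score is low. No fixed threshold applies.

Fourth, if they concentrate there, report high suitability in uncertain or mixed cover. Shared input layers mean that the overlap does not prove mapping error. The model might be following classification uncertainty, or the shrub might occupy, or be collected in, disturbed mosaics that the maps also dispute.

Fifth, to decide whether the forecast should retain these layers, inspect a sample of low-maximum presence sites in finer imagery. Uniform cover points to classification problems, and the first thing to try then is quantitative vegetation structure or function in place of land cover. Real mosaics fit either habitat preference or collection bias, and dropping the layers could then lose real signal.

Expect many of the suitable sites to have low maxima. If they concentrate there, tell the department that the curve does not establish that farming suppresses the shrub, and do not cut the farming zones' budget on its basis.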